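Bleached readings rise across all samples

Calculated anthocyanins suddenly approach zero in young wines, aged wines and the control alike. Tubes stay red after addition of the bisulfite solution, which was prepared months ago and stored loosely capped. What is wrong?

Your bisulfite has almost certainly gone off. In a loosely capped bottle it loses SO2 and oxidizes to sulfate, so it no longer bleaches. Bleached and unbleached readings then converge, and calculated anthocyanins approach zero.

Make a fresh solution at your method's strength and test the control with old and new side by side. The fresh one should fade it within minutes, although some color remains from polymeric pigment. If it stays red, check the concentration and use a new jar of metabisulfite, since the powder deteriorates too.

Rerun everything since the control began drifting, as partial bleaching also underestimates anthocyanins and inflates polymeric pigment. From now on, prepare the solution on the day and cap it tightly.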